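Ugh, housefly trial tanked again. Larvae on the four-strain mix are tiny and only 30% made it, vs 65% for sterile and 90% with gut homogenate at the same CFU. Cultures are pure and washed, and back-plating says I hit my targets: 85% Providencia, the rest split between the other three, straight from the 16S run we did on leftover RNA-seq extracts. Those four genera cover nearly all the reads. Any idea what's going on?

You're probably overdosing Providencia. Survival below sterile suggests active harm, which even helpful strains can cause in the wrong proportions, though some Providencia strains are fly pathogens. If that 16S run used cDNA from the RNA extracts, it measured ribosomes, so active taxa can look far more numerous than they are. Residual DNA in those extracts is unreliable too. The RNA skew varies between hosts, so check it in your flies.

1. Remake the mix at equal CFU, keeping the total dose.
2. Alongside, run the old mix, the other three without Providencia, Providencia alone, and both controls.
3. Get natural proportions from 16S on proper DNA extracts or gut plate counts. If Providencia is well below 85%, test a mix in those proportions.

If equal CFU rescues them, it was the ratio. If only omission works, swap the Providencia isolate. If neither does, test the other three singly for harm. Plate a few surface-sterilised sick larvae too, looking for Providencia overgrowth.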